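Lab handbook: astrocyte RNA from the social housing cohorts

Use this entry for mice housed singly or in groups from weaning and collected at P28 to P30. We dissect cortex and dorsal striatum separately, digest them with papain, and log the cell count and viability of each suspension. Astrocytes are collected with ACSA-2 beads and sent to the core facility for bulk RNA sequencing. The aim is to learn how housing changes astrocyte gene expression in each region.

Remove O4-positive cells before adding ACSA-2 beads. Otherwise, oligodendroglia can account for about a third of the product and astrocytes for only about 60%, probably because both can carry ATP1B2. With depletion, plan on roughly 85% astrocytes and one O4-positive cell in twenty.

The buffer is cold PBS with 0.5% BSA. Incubations are at 2–8°C, and spins are 300 × g for 10 minutes. Amounts cover up to ten million cells, subject to current datasheets.

1. Combine tissue from about five mice per regional replicate, because yields are small. Striatum may still require ultra-low-input libraries.
2. Clear debris and red cells, then Fc-block for 10 minutes to limit nonspecific binding.
3. Add the datasheet dose of anti-O4 beads for 15 minutes to tag oligodendroglia that survived the cleanup. Wash, spin and resuspend in 500 µL.
4. Apply to a rinsed MS column on the magnet and wash with 3 × 500 µL. **Keep all the liquid, because it holds the astrocytes.** They would be trapped here if already labelled.
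5. Spin that liquid and label the cells for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Wash away free beads, spin and resuspend in 500 µL.
6. Apply to a fresh column, wash with 3 × 500 µL, and elute off the magnet in 1 mL. Repeat on another column to reduce unlabelled stragglers.
7. Withhold an aliquot, then pellet and lyse the rest promptly to protect the RNA.
8. Stain the aliquot for ACSA-2, O4 and viability in every region and housing group, because unequal contamination imitates expression changes. If O4 greatly exceeds 5–10% of live singlets, adjust the bead dose or deplete twice.

The expected purities are not firmly established. Compare purity and yield on a divided suspension before starting, and for any new age or region. Omit depletion if O4-positive cells are already rare or double-positive cells are your subject. Residual oligodendroglia and undepleted microglia can still produce hits, so attribute their transcripts to astrocytes only after in situ hybridization.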